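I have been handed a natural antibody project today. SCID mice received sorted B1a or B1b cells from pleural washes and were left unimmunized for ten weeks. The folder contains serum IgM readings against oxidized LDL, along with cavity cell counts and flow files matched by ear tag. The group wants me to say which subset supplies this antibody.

I first need to know what these mice carried at week ten. If the B1a hosts gained B1b cells, group averages would blur any difference, even per total B cell. Results with peritoneal cells conflict between labs, so I must check this for pleural cells. I will identify B1 cells without CD5, divide them by CD5, and multiply each subset's share of live cells by that animal's live cell yield. Then I will plot specific IgM against each count, looking within groups. If total B1 number does equally well, I may just be seeing engraftment.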